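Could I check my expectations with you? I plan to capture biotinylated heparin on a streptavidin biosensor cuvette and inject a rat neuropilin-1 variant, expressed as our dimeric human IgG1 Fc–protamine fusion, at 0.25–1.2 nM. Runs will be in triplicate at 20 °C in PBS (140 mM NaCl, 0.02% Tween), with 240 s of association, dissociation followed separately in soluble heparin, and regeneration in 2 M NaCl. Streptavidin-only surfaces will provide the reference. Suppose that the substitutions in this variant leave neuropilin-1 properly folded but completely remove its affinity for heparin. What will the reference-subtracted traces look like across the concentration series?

The biosensor responds to mass accumulating near its surface, whichever part of the molecule holds it there. Your variant contributes no heparin affinity, and human IgG1 Fc should contribute essentially none in PBS. But each dimer also carries two protamines. Protamine is extremely rich in arginine and binds heparin tightly at physiological salt, which is why it is used to reverse heparin anticoagulation. Two copies on one molecule, meeting a surface of long heparin chains, should also gain considerable avidity.

Could the reference remove that signal? It will subtract bulk refractive index changes and sticking to streptavidin or the underlying surface, but it has no heparin, so protamine binding to heparin will survive subtraction and look specific. Could the protamine be silent? It might have been clipped during expression or masked by nucleic acid carried through purification, but that would have to affect nearly all the molecules to abolish binding. Partial loss would simply lower the active concentration. Likewise, 0.25–1.2 nM will limit how much accumulates in 240 s, but is unlikely to hide such a tight interaction in an assay sensitive enough to detect the wild-type fusion.

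I would therefore expect reproducible, positive association traces that rise with concentration, even though the neuropilin-1 is completely inactive towards heparin. They will probably be fairly linear at first, possibly limited by mass transport, and short of equilibrium at 240 s. Little should dissociate in buffer alone, while soluble heparin should accelerate release. Most should come off in 2 M NaCl, though check that the baseline recovers. The traces could closely resemble wild type, and any fitted affinity would describe the protamine. To test the substitutions, compare variant and wild type as Fc fusions without protamine, with Fc alone as the negative control. Running Fc–protamine without neuropilin-1 would show the tag's contribution directly.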